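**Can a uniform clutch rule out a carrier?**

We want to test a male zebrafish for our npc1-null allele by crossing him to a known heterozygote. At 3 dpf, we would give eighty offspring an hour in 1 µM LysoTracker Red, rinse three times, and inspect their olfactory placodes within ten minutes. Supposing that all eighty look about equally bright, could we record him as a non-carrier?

**Best answer**

Consider what a positive result would look like so soon after staining. When affected and unaffected animals both take up a marker, and differ chiefly in how fast it leaves, an early inspection shows near uniformity whether or not affected animals are present.

If your male is a carrier, about twenty of those larvae will be homozygous, but at ten minutes they will be only a little brighter than the other sixty. You could easily call that clutch uniform and retire a useful fish, so the result would not clear him.

What identifies npc1 mutants at 3 dpf is prolonged retention of LysoTracker, presumably in their expanded lysosomal compartment. After the rinses, leave the clutch in dye-free egg water for two hours, in the dark at 28.5°C. Stain known wild types in parallel and check that they have faded. If they haven't, change the water and wait longer. Then count the larvae whose placodes are still bright. A carrier should give about a quarter, and a non-carrier essentially none.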